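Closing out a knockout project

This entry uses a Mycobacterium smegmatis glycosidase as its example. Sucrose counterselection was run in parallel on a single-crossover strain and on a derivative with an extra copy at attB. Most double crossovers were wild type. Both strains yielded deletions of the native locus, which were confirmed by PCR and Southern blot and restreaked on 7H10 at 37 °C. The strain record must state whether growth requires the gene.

Deletions came from the strain without an extra copy, so a living null is already in hand. Doubt arises when deletions appear only in a merodiploid, because a viable mutant can be missed during allelic exchange. That outcome calls for trying to replace the integrated copy with an empty vector. Here the exchange itself delivered the mutant, and the ordinary reading holds.

1. File the PCR and blot images with the strain record. They document that the mutant from the unsupplemented parent has no intact copy.
2. Enter the gene as dispensable on 7H10 at 37 °C. Name the conditions, because the requirement could differ on another medium.
3. Freeze the null promptly, keeping independent isolates where available. Early stocks limit the changes that accumulate with passage.
4. Measure its growth alongside the wild type. The share of deletions among double crossovers does not measure growth rate.
5. Complement any defect, using the deleted strain that carries the attB copy. Restored growth ties the phenotype to the glycosidase.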